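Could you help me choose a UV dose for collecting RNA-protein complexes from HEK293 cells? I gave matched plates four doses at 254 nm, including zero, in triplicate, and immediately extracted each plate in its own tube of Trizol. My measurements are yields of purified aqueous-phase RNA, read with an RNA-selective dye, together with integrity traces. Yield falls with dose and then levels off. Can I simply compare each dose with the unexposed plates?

Yes. Separate controls mislead when interphase protein enrichment is taken as evidence of binding, because crosslinked complexes bring extra free protein with them. That question requires pooled, isotope-labeled cells and an RNase-dependent gel shift. You are measuring aqueous RNA, so free interphase protein contributes nothing to your signal.

Calculate the fraction depleted as 1 − (irradiated yield/unirradiated yield), and plot it against dose with the replicate spread. Choose the lowest dose near the plateau, provided its traces show acceptable RNA integrity. Your existing controls are suitable for this.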